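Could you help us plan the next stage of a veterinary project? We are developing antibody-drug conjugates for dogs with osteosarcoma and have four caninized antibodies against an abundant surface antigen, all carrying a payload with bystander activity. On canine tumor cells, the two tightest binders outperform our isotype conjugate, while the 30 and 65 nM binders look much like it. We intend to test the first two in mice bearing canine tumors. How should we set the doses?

Before setting doses, reconsider the other two, because either could be your best treatment. Calculate C/(C + Kd), taking C as your isotype's IC50. If occupancy is only a few percent, background uptake or free payload killed the cells before targeting could show. In animals, those antibodies may penetrate farther and circulate longer than your tight binders.

1. Keep each well-made conjugate that internalizes and binds canine cells specifically, titrating well above its Kd.
2. Compare these with the isotype in xenografts, matching molar dose and drug loading.
3. Cut doses about threefold per step until differences emerge, and follow regrowth for six to seven weeks. Generous doses conceal the ranking.
4. Stain tumors for canine IgG at 24–72 hours, and measure blood levels for at least three weeks.
5. Favor lasting control at low doses with acceptable tolerability.

This extrapolates from limited evidence, so let the comparison decide. If your antibodies do not bind the mouse antigen, mice will also miss the normal-tissue binding that could affect clearance and safety in dogs.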